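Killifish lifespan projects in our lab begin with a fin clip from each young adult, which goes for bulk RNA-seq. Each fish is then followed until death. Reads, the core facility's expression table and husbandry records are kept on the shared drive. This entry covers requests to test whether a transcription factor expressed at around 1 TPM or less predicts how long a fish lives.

1. Produce a second quantification with different software, choosing the primary before seeing lifespans. Sparse reads can make a single table's answer depend on processing.
2. Correlate the versions across the same fish. Human tumor values can fall to roughly 0.4, but evidence is limited, so measure ours.
3. Rescale each as (x − mean)/SD, because their units may differ.
4. Fit Cox models with identical fish and covariates, so that only processing varies.
5. Report the correlation and both per-SD hazard ratios with intervals. Call conflicting conclusions processing-sensitive, because picking the significant one overstates the evidence.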